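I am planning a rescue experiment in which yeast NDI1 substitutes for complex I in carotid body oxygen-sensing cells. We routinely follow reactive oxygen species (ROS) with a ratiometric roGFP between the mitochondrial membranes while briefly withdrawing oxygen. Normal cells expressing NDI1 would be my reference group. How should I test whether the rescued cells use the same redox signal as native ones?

Your replacement enzyme faces the matrix, which your probe does not sample. Matrix ROS ordinarily declines during hypoxia, but NDI1 makes it climb, including in your proposed reference cells. Between the membranes, everything may still appear native.

Put roGFP in the matrix and image normal and deficient cells, each with and without NDI1. Use normal cells lacking NDI1 as the reference. Calculate the change in background-corrected F400/F484 from baseline to hypoxia, then check recovery. Increases exclusive to NDI1 cells indicate a relocated signal. Few data underpin this expectation, so verify each group's direction.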